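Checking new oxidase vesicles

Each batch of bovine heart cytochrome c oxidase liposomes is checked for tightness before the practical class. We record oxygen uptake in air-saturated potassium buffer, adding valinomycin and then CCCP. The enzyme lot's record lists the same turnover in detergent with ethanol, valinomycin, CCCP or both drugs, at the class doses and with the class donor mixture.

Sequential additions mislead when an ionophore inhibits the enzyme itself, as valinomycin can with quinol-dependent NO reductase. This lot is unaffected in detergent, where only direct effects would show, so follow the standard procedure.

1. Record oxygen uptake with the donor mixture before adding vesicles. This gives the background to subtract from every later slope.

2. Add the vesicles and wait for a steady slope. This is the coupled rate, restrained by the gradient that the oxidase builds.

3. Add valinomycin at the class dose. It carries potassium across the membrane and collapses the electrical potential.

4. Add CCCP and take the new steady slope. The remaining pH difference is now gone, so this is the uncoupled rate. Finish while oxygen is plentiful, so that its supply limits neither reading.

5. Divide the uncoupled rate by the coupled rate to obtain the respiratory control ratio. It needs no correction for drug inhibition.

6. Compare the ratio with earlier batches. A value well above 1 shows that the vesicles hold a gradient, while a value near 1 suggests leakage or poor incorporation.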